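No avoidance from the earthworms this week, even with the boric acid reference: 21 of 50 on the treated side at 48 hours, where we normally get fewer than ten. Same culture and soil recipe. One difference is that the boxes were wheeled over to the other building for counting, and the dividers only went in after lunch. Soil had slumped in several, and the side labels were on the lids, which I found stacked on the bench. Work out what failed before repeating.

The likeliest failure is the handling at the end. Dividers need to go in at 48 hours, before anything moves. Yours went in after vibration, slumping and a delay, so worms could crawl or be carried across the midline. The lids are a second problem, because reversing the sides on just two of five boxes could turn strong avoidance into roughly your result.

Look at the counts box by box. Strong splits in opposing directions point to mixed-up labels, while near-even splits, especially in slumped boxes, point to redistribution. If you still have the soil, a boron analysis from the far ends would identify the treated sides, though it cannot recover where the worms were. Record the run as invalid either way, and don't reassign sides from the counts.

For the repeat, label the box bodies, insert the dividers where the boxes stand, and separate the halves into labelled tubs before transport. Check the boric acid weighing record and soil moisture too, since overly wet soil slumps more readily.

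Run the reference alone first, with five boxes of ten worms at the usual 750 mg/kg dry soil. Only if that fails with freshly prepared boric acid would I start questioning the culture.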